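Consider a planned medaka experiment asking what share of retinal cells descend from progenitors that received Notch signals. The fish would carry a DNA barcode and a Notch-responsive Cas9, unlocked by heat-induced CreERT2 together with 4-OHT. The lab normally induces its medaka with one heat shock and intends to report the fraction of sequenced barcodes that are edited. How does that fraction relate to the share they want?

A barcode is edited only if its lineage had Cas9 unlocked, received the signal and was then cut. The edited fraction therefore approaches the share with signalling ancestry only when unlocking and cutting are efficient. Permanent excision preserves each success but does nothing for cells that were missed.

In a zebrafish Notch recorder, that gap is large. One shock edits around a fifth of mappable brain barcodes in marker-selected fish, and three widely spaced shocks look little better on a gel. An early shock plus cycling edits around four-fifths, with larger deletions.

The zebrafish schedule is 35 minutes at 37°C at 8 hours, then 10 µM 4-OHT overnight at 28.5°C. From 24 hours, embryos sit singly in 100 µl of that drug solution for 16 cycles of 25 minutes at 37°C and 45 at 28.5°C, refreshed after the fourth. Four hours in drug at 28.5°C follow.

Its benefit in medaka isn't established. Split one clutch between the usual shock and cycling, match the 4-OHT, and count losses. At three days, sequence eye tissue from several carriers of both transgenes per group, regardless of Cas9 fluorescence. Let those edited fractions choose the schedule.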